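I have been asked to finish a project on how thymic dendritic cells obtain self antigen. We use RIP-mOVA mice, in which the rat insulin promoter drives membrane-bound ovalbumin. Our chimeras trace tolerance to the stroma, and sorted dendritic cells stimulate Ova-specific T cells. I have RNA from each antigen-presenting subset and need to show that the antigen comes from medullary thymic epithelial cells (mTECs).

Neither the promoter nor the chimeras tell me which cells contain Ova RNA. RIP-OVAhi shares this promoter and gives qPCR signal only in mature mTECs, yet in RIP-mOVA I should expect several positive subsets, dendritic cells included. Antisense RNA may be responsible, since ordinary cDNA captures both strands and PCR makes the same product from each. That explanation is unproven, so real expression remains possible.

I must therefore avoid converting all my RNA with random primers. For every subset, and for matching nontransgenic cells, I will set up three reverse transcriptions. The reverse primer will copy sense RNA, the forward primer will copy antisense RNA, and enzyme without primer will reveal self-priming. Substantial self-priming would call for tagged primers.

Standard curves will give sense (S) and antisense (A) copies above background, and I will report S and S/(S+A). To validate this, I will compare it with sense RNA in situ hybridization alongside cell markers. I can claim transfer only if dendritic cells lack sense transcript yet stimulate T cells without added peptide.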